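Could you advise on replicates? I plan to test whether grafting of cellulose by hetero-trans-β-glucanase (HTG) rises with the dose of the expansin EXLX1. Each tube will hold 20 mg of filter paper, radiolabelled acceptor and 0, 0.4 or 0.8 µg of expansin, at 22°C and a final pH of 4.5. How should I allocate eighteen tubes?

With only one reaction condition, I first ask whether it gives the helper anything to do, since an undemanding test can hide an effect. A mutant of the channel PIEZO1, for instance, can ignore a drug at rest yet respond during stretch. EXLX1's effect likewise becomes insignificant at HTG's optimum, pH 5.5, possibly because the enzyme then loosens cellulose itself.

Your tubes, however, will be at 4.5, where this pair shows its strongest stimulation, and one responsive pH is all that a dose series needs. Run four replicates per dose, three inactivated-enzyme blanks and three expansin-only controls. Stop while incorporation is linear, subtract the blanks and plot rate against dose.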